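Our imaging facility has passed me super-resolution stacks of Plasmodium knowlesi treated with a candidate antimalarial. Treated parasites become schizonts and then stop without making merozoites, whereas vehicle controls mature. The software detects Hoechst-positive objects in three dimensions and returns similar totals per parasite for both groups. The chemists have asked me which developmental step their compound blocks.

However sharp, DNA images show no envelopes. A drug-stalled nucleus could contain several segregated genomes, so I'll label these objects "Hoechst foci". I'll request Giemsa smears from matched wells and count nuclear bodies separately, using identical bins with the top one set from mature knowlesi controls. Provided the stains agree in segmented parasites, fewer Giemsa nuclei than vehicle despite unchanged foci would suggest a blocked final division. This approach is barely validated, and smears can blur adjacent nuclei together. The chemists get both counts now and a firm answer after envelope imaging.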